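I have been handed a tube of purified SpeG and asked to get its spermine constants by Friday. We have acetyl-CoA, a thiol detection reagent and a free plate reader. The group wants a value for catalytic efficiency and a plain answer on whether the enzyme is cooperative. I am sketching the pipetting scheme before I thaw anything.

A rushed answer could put efficiency about a thousandfold too low and show a sigmoidal curve that reflects my handling. That is the risk if I dilute SpeG in plain buffer and add it last, because spermine also binds allosterically and seems to prime it. So I will include spermine in every dilution, pre-incubate at each assay concentration until rates stop changing, and add acetyl-CoA last. The mechanism is unproven and priming may not explain that whole gap, so I will run an unprimed series with everything else matched.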